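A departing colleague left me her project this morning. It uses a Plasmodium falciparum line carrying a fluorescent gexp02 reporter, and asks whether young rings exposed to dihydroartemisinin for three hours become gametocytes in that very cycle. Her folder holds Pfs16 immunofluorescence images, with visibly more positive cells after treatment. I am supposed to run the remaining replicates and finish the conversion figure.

Before I repeat anything, I need to decide what would count as a converted parasite. Her images cannot settle it. After this treatment, Pfs16 can appear in a larger share of cells while the number developing into gametocytes shows no increase. More replicates of the stain might simply reproduce that, however clean my vehicle and antibody controls are. Little is known about how large or general the effect is, so I want all my readouts from the same cultures.

I will start by confirming, in a parallel unblocked culture, that most parasites survive her dose.

On day 0, I will pulse, wash and put both arms into N-acetylglucosamine so that asexual parasites cannot multiply.

On day 1, while no schizonts have yet ruptured, I will count total parasitaemia. Each arm gets its own denominator. I will also move aliquots into ML10 for Pfs16 staining at around 48 hours after invasion, and follow the gexp02 signal. That early reporter should help me notice cells that convert but die before I can recognise their shape.

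Day 4, about 96 hours after invasion, supplies the central measurement. I will score gametocytes per red cell on Giemsa films, accepting D-shaped and elongated forms and rejecting anything round and debatable. My conversion percentage will be 100 × day-4 gametocytaemia / day-1 parasitaemia. I will plot raw gametocytaemia next to it so that a falling denominator cannot pass for induction. Later films from both arms will show whether treated gametocytes were merely late.

Then I will line up the treated-to-control ratios for morphology, gexp02 and Pfs16. If morphology or gexp02 confirms the rise, I can claim increased conversion. Otherwise the legend will read "increased Pfs16 positivity without demonstrated conversion". Either conclusion will cover only rings within the treated cycle.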